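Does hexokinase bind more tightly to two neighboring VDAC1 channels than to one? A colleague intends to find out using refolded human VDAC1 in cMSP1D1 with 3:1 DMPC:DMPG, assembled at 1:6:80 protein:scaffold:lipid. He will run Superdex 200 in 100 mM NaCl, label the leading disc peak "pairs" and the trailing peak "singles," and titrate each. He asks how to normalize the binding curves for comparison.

The sample labels need correcting before any normalization. In this preparation, the leading peak carries one VDAC1 per disc and the trailing peak carries two. His plan would invert the comparison, so a preference for pairs would look like a preference for singles. If he derived channel concentrations from disc concentrations, they would also be twice the true value in the leading pool and half the true value in the trailing pool.

He should keep the pools apart and leave out the overlap. To estimate concentrations, he can remove empty discs and quantify both proteins on SDS-PAGE against known loads. Disc molarity is half the scaffold molarity, and VDAC1 molarity divided by disc molarity gives a provisional mean occupancy. Cryo-EM at around 7 Å provides a direct barrel count.

Comparison with a cMSP1D1ΔH5 prep cannot validate the labels, since those smaller, mainly single-channel discs roughly co-elute with the cMSP1D1 pairs.

He should label the trailing peak "pairs" and the leading peak "singles," then fit the titrations using two channels and one channel per disc, respectively.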